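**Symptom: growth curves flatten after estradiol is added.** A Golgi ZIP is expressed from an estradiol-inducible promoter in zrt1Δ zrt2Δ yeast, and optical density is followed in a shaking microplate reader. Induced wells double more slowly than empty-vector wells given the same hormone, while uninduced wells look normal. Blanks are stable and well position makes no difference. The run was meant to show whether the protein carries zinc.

The customary fix is extra zinc, but any further slowing could just be a second stress. Despite defective uptake, these cells may already have excess cytosolic zinc released from the Golgi.

**Action:** Rerun both induced strains with and without the membrane-permeant chelator TPEN. Try 20 µM, reducing it if vector wells falter. Require a shorter doubling time in the ZIP wells themselves, because curves also converge when controls slow. Such rescue is consistent with transport into the cytosol, since chelation should not cure expression toxicity. Evidence for this pattern is thin, so check that zinc add-back reverses any rescue.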